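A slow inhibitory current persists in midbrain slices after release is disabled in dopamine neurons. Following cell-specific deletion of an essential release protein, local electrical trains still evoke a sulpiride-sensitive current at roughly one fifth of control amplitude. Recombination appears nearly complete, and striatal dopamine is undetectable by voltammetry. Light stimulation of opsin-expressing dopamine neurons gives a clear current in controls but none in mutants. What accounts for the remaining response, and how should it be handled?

The likeliest source is noradrenergic axons. Electrical stimulation recruits them, the deletion spares them, and both noradrenaline and co-released dopamine can activate D2 receptors. Sulpiride identifies only the receptor, whereas the absent optical response points to a source outside the targeted neurons.

I would test the possibilities in this order:

1. Suppress noradrenergic release with the alpha-2 agonist UK14,304 (1 µM), then reverse with idazoxan (1 µM), watching for postsynaptic changes. Loss and recovery of the current would support this source. Confirm with DSP-4 (50 mg/kg intraperitoneally, about a week earlier), remembering that it largely spares medullary projections.
2. Look for dopamine neurons that escaped recombination. A Cre-dependent opsin would miss Cre-negative cells, and striatal voltammetry could miss their local release. Check whether residual currents are largest near TH-positive, reporter-negative cells.
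3. Check whether electrical trains drive weak release that light cannot. Match pulse number and frequency, verify spike following, and retry light in 4 mM calcium. An emerging current would indicate incomplete block.

Use optical stimulation as the primary measure of release from the targeted neurons, and report the electrical residual as a D2-mediated current of unassigned origin until tested. Avoid subtracting a fixed fifth from controls, because the other input may have adapted in mutants. Comparing submaximal quinpirole responses will show whether receptor sensitization is magnifying it.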